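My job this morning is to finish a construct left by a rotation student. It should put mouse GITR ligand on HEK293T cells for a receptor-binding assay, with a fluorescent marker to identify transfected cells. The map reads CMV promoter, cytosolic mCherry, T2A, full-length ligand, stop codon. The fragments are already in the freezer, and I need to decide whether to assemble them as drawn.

Both signals will come from one translated message, with T2A leaving a tail on the first protein and a proline on the second. A type II ligand in second place can lose surface display when the first protein is secreted. Here the first protein is cytosolic mCherry, so no signal peptide precedes the ligand and that concern does not apply. The drawn order also keeps the binding end native. I will assemble it unchanged, confirm display by the usual staining of intact cells and proceed to the binding assay.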